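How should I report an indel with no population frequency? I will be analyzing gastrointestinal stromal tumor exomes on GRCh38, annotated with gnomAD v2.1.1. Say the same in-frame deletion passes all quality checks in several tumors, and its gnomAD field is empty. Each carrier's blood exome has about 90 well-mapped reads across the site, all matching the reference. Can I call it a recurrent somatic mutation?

Dismissing it as an unlisted polymorphism would throw away a well-supported somatic call. That worry belongs to tumor-only GRCh38 exomes, where an older gnomAD annotation can overlook a common allele and no matched normal exposes it. You have deep blood coverage from every carrier. An inherited heterozygous deletion should appear in roughly half those reads, and it appears in none. A newer database would not change that evidence. Give the alignments the usual visual check and report the deletion as a recurrent somatic mutation.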